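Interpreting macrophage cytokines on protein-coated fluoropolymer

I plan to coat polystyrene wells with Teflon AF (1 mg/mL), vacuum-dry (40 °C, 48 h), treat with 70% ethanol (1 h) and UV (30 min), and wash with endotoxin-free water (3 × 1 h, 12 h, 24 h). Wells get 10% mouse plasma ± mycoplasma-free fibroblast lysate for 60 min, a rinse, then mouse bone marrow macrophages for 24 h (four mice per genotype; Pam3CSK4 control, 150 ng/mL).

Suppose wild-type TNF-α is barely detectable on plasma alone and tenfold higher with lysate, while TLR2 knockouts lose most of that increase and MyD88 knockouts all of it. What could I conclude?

Both conditions share the same fluoropolymer, washes and plasma, so the tenfold rise comes from lysate material that remains after rinsing.

Could endotoxin on the coated wells explain it? Ethanol and UV do not reliably destroy endotoxin, but an active amount surviving the long washes would also stimulate the plasma-only wells, where TNF-α is barely detectable. Endotoxin also signals through TLR4, which TLR2 knockouts retain, yet they lose most of the response. Contaminated wells therefore do not account for this pattern.

The knockouts fit together because TLR2 signals through MyD88. Pam3CSK4 should confirm this by stimulating wild-type cells and neither knockout. The small response remaining without TLR2 suggests another MyD88-dependent receptor, such as another TLR or an IL-1 family receptor.

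Provided the pattern holds across the four mice per genotype, you can conclude that fibroblast lysate components adsorbed to Teflon AF in the presence of plasma stimulate macrophage TNF-α production, and that this response requires MyD88 and runs mainly through TLR2.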